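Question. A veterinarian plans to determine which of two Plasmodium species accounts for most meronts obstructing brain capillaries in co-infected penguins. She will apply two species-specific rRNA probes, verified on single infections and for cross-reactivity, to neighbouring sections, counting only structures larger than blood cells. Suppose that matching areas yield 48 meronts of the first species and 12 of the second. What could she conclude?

Model answer. Confusion with blood stages is the obvious worry, but the size rule excludes them. The weaker point is that the only available total consists of successful detections. When a method loses one class preferentially, the remainder can look complete while misrepresenting the original. Thus a bacterial genome assembled from short unpaired reads can be almost full length yet lack many transfer RNA genes, because their repetitive regions drop out.

Here the dropped class could be meronts of the second species. The apparent 80% share would then be inflated, and the obstruction possibly blamed on the wrong parasite.

She can conclude only that both are present, since probes verified in this way can still miss meronts in co-infected tissue. To compare them, she needs a genus-wide probe on an adjacent section of each brain. A genus count near 60 would support 80%. A count of 120 would allow 40% to 90%, assuming even genus staining and no third species. She should then report 40% first species, 10% second species and 50% unassigned.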